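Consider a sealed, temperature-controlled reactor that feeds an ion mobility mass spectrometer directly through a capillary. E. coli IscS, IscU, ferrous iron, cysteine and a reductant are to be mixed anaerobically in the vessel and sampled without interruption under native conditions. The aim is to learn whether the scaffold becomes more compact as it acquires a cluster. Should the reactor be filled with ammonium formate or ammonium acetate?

No buffer exchange separates this reactor from the emitter, so one solution must serve both catalysis and electrospray. Formate is therefore the better first choice. Acetate, although customary, inhibits IscS-driven assembly on IscU, and mobility separation cannot compensate for a reaction held back upstream.

Begin with a complete working recipe before altering any part: anaerobic 200 mM ammonium formate, pH 8.0, containing 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. This supports assembly, although the cluster decays with time. It gives less optical cluster signal than a typical Tris/NaCl recipe, but salt and IscU concentration also differ, so that gap cannot be assigned to formate itself.

Before interpreting the time course, monitor anaerobic reactions at 456 nm for about 25 minutes in both volatile buffers and in Tris/NaCl, with measured pH and reactant concentrations matched. Acetate is acceptable if it equals Tris/NaCl. Equal lag in both volatile buffers calls for reacting in Tris/NaCl and exchanging timed samples into acetate. When formate clearly surpasses acetate, fill the reactor with formate.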